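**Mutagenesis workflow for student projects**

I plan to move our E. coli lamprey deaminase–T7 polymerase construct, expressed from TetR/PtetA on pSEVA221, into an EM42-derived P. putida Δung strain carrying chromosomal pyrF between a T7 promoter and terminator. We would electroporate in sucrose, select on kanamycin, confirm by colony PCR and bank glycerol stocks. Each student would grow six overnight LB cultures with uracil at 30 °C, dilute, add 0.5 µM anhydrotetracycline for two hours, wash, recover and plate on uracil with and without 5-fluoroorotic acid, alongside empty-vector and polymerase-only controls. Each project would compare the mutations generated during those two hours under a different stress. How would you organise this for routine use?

The comparison depends on knowing when each mutation arose, so we should follow a cell from electroporation to the plate. The broad-host-range pSEVA221 backbone should replicate in P. putida, and sucrose electroporation, kanamycin and 30 °C all suit this host. T7 polymerase works there, deleting ung helps preserve deamination events, and uracil with 5-fluoroorotic acid is an appropriate selection for pyrF loss.

The switch is less secure. In E. coli, we can treat anhydrotetracycline as starting the clock because TetR holds PtetA tightly off. That depends on the balance between repressor production and promoter strength, which need not carry over to Pseudomonas. Results in P. putida differ between labs, with some Tet cassettes almost fully on without inducer and others properly inducible. A leak that would be harmless with a reporter matters here, because a little deaminase–polymerase makes permanent, heritable changes, and we have removed their main repair route.

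Mutations could then accumulate during colony growth, stock preparation and every overnight culture. That is roughly thirty or more generations, against perhaps two during induction. Uracil keeps the early pyrF mutants alive, and all six cultures could inherit the same ones from the stock. Apparent stress effects might therefore reflect differential survival of existing mutants. Washing would not stop leaky activity during recovery, either. The empty-vector and polymerase-only controls cannot separate these sources because neither contains the deaminase.

I think leakage is a substantial risk, although its size needs measuring, so we should make two changes. First, before banking teaching stocks, test fresh transformants for resistant frequency before induction and after the full procedure with and without inducer. Release the construct only if induction clearly dominates the background, otherwise moving to a tighter switch that passes the same test. Second, give each student culture a time-zero plating and a matched uninduced half under the same stress, so that only the excess over background is attributed to the two-hour pulse.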